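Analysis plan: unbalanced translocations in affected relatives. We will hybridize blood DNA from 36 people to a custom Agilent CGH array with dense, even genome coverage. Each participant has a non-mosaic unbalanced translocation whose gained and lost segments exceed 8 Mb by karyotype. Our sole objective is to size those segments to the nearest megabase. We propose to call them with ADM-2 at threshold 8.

Calling will proceed at threshold 8. That setting is costly when small germline variants are sought: on the custom design for which the trade-off is known, it drops roughly half the apparently true calls made at 6, chiefly those covering two to five probes. Our segments all exceed 8 Mb and are present in every cell. Each will shift a long run of probes by a full copy, and since the score rises with the square root of probe count, each should pass with a wide margin.

Length also lets shallow artifacts pass, so calls will be screened on amplitude. A retained interval must contain at least two probes and have an absolute mean log2 ratio above 0.3. At least a third of its probes, or two if it has three, must exceed +0.5 for a gain or fall below −0.8 for a loss.

Lowering the threshold would add calls irrelevant to our objective. We will take segment sizes from the screened threshold 8 output.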